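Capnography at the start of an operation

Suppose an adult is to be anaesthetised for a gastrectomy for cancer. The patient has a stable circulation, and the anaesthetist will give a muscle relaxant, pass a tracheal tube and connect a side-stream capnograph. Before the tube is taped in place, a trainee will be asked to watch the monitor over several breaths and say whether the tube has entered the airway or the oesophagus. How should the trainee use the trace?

Ventilate normally and look for a sustained carbon dioxide waveform that rises with each expiration and falls with each inspiration. The lungs deliver fresh CO2 on every breath, whereas any CO2 in the stomach washes out quickly, so an oesophageal tube gives a flat or fading trace.

More care is needed when the end-tidal number is to stand in for arterial PCO2. Dead space dilutes the breath, and under anaesthesia the display averages about 5 mm Hg too low. For that purpose, in a stable, deeply anaesthetised adult having major surgery, one reads a 4-second expiration after a 10-second inspiratory hold, which removes the average underestimate.

The trainee, however, is being asked only where the tube lies. A repeating waveform answers that question equally well whether its plateau matches the arterial value or sits several mm Hg beneath it, so a hold would contribute nothing.

If the trace is absent or dies away, treat the tube as misplaced and act immediately. If it persists over about seven breaths, accept that the tube is in the airway, check its depth as usual, and tape it in place.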